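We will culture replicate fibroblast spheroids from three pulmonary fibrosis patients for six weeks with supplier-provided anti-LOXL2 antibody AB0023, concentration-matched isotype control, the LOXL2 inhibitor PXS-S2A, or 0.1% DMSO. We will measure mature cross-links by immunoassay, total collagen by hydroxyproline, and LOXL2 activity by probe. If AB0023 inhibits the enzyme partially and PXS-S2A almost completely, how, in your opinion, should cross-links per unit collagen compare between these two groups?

Let's draw the chain first. LOXL2 oxidises lysine and hydroxylysine residues in collagen to aldehydes, which condense and mature into cross-links over weeks. Six weeks allows that to happen, and dividing by hydroxyproline separates the degree of cross-linking from the amount of collagen. With treatment maintained throughout, less enzyme activity should mean fewer cross-links per unit collagen.

We might worry that the antibody has gone off, so that a weak effect reflects a spoiled reagent. But we are supposing that it partially inhibits the enzyme, and our activity probe checks this against the isotype control. A dead preparation would show no inhibition. That would need following up if we saw it, but it does not affect the comparison posed.

We should also ask whether other lysyl oxidases could cover for LOXL2. They probably set a floor, so near-complete inhibition need not abolish cross-linking. To erase the difference between groups, they would have to compensate almost entirely, which is unlikely where LOXL2 is a substantial contributor, as in fibrotic fibroblasts. Any inhibition of related enzymes by PXS-S2A would widen the gap, though we could then not credit all of it to LOXL2.

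So we expect fewer mature cross-links per unit collagen with PXS-S2A than with AB0023. Comparing each with its own control within each patient, PXS-S2A should give a clear reduction from DMSO, while AB0023 should give a smaller one from isotype, possibly too small to resolve.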